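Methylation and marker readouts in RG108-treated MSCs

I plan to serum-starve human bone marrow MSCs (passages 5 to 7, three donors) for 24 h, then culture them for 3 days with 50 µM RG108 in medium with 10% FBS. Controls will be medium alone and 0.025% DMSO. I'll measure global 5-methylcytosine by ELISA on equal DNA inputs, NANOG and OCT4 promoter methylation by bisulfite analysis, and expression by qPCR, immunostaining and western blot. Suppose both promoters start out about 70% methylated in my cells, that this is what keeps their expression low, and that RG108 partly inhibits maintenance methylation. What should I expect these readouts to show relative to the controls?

My first question is whether the cells will divide enough, because inhibiting maintenance removes methylation only as DNA replicates. After starvation, I'd expect roughly one to two doublings in three days. If maintenance fell by an illustrative 30%, each round would retain 85% of the methylation, taking 70% down to about 50–60%. That limits the effect but leaves it measurable.

I also wonder whether toxicity could select a less methylated subpopulation. That would require substantial, selective loss of cells. RG108 is not incorporated into DNA and is generally tolerated at this concentration, so I think this unlikely. Mild slowing of division would mainly shrink the demethylation, and harvest counts with viability would reveal it.

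I therefore expect lower global 5-methylcytosine and partial demethylation of both promoters, roughly 10–20 percentage points under my assumption, with the two controls resembling each other. Since methylation is what restrains these genes here, NANOG and OCT4 transcripts should rise, with modestly stronger nuclear staining and western bands. The protein changes may be hardest to detect from such a low baseline, and I'd use OCT4A-specific reagents and primers that exclude pseudogenes. This would indicate partial derepression, with expression still far below that of pluripotent cells.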